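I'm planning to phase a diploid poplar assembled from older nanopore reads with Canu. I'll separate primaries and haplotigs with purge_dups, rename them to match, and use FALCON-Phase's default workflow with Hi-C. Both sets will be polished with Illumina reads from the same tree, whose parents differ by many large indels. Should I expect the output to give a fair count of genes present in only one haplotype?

Most people would fret about nanopore errors breaking gene models, but your polishing should largely deal with those.

My concern is that your material passes through a selection before you count it. If the test for staying is one that your target tends to fail, the count drops while everything else looks healthy. In lipid analysis, a hexane wash that removes fat also takes part of the ceramides, although the phospholipids come through well.

For you, the test is alignment to a primary. Shared genes will pass, while genes on haplotype-specific ends may not, so I suspect an undercount. How much sequence hangs beyond the alignments depends on where your assembler and purging ended the haplotigs, and I can't give a figure for this combination.

FALCON-Phase retains only each haplotig's aligned span, which can cost structurally variable genomes tens of megabases. Compare total minced length with your input, counting unplaced haplotigs separately. Unless the shortfall is small, alter the placement script to report a start of zero and an end of full length for every placed haplotig. Merqury should then show nearly the same k-mer completeness before and after phasing. Count differences from unzip-style haplotigs aligned to the phased primaries, confirming absences with read depth and reads spanning the breakpoints.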